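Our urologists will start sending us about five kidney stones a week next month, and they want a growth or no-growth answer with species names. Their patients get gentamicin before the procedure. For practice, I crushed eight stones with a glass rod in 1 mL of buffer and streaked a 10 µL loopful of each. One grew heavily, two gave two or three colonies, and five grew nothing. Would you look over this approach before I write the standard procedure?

The change that matters most is swapping the glass rod for a bead beater. Your loop carries 1% of the sample, so two colonies amount to only 200 colony-forming units per mL. Had a few more cells stayed lodged in the fragments, you would have called that stone negative. Some of your five negatives may be just such stones.

Write the procedure this way.

1. Record the fragment's weight and seal it in a reinforced tube with metal beads and 1 mL of sterile buffer.
2. Beat it once, starting with 15 seconds near 8,000 rpm. Instruments vary, so settle on the briefest run that gives a slurry. At this duration, better release appears to more than repay any cell death.
3. Inoculate blood and MacConkey agar with 10 µL each, and hold them for 48–72 hours at 37°C in 5% carbon dioxide.
4. Name every isolate, however sparse, and review it against a processing blank and the urine culture.

The size of the benefit is not well established. During your first months, split stones into equal masses, randomize the halves between rod and beads, and count the disagreements in each direction.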